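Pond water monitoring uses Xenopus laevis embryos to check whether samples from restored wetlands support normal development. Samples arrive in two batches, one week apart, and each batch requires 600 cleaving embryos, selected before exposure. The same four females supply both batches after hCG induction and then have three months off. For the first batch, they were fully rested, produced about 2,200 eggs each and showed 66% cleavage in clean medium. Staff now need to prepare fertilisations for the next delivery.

1. Check that the animal approval includes the seven-day repeat, which causes additional short-term stress.
2. Assume another 8,800 eggs or so. Predicting depleted frogs would understate the supply, because one ovulation leaves the next clutch about the same size.
3. Allow for only about two-thirds of the earlier cleavage, since these eggs may be harder to fertilise. The working proportion is 0.65 × 0.66, or 0.43.
4. Inseminate the required embryo number divided by that proportion: 600 / 0.43 is about 1,400 eggs. The previous rate would suggest around 900 and could leave a third of the test dishes empty.
5. Fertilise each clutch separately in clean medium, as females vary greatly. Assess cleavage before allocating embryos to water samples, and inseminate more straight away if necessary.
6. Treat the multiplier as provisional, because the dip in fertilisation is less well demonstrated than the maintained egg output. Across several sampling rounds, calculate mean second-batch cleavage over mean first-batch cleavage and use that instead. Same-day controls from rested females, given identical sperm, show whether re-induction is responsible.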